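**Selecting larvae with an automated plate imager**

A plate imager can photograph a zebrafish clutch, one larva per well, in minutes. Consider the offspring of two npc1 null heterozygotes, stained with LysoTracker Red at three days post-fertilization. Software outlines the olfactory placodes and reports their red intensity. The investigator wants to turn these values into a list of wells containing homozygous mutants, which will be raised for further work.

Schedule the scan about two hours after dye removal. All genotypes take up LysoTracker, so an immediate scan gives overlapping intensities that no threshold separates cleanly. What distinguishes mutants is how long they retain it.

After staining, rinse three times and incubate in dye-free egg water at 28.5°C, protected from light. Verify that wild-type control wells have faded, then select wells with persistently bright placodes. Give every plate the same interval. Because the method has had little validation, genotype some bright and dim larvae before trusting the cutoff.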